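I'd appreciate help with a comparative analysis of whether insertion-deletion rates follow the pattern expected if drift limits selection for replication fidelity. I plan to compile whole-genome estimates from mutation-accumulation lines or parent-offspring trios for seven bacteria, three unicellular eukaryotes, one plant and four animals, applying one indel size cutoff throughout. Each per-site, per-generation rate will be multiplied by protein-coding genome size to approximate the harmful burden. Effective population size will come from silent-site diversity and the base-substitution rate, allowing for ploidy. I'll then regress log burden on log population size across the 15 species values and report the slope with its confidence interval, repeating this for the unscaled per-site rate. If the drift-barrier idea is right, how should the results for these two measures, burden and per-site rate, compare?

Selection on a fidelity allele depends on how many harmful mutations it prevents per genome per generation, and it fails when that benefit falls below roughly 1/Ne. The drift barrier therefore acts on burden, and per-site rates follow only after division by coding size.

Both slopes should be negative, but burden should show the more direct, probably tighter relationship, with a slope near −1 in the simplest model. The burden slope equals the per-site slope plus the slope of log coding size on log Ne. Because your small-population animals and plant have roughly ten times the coding DNA of bacteria, the per-site slope should be shallower. That steepening is arithmetic, so it is not separate evidence for drift.

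Shared ancestry could make 15 species count as fewer independent points, especially with the animals clustered at one end. That can make ordinary confidence intervals too narrow, so use phylogenetic regression for those you report. Both measures share the same species and tree, however, and the prediction remains a steeper decline for burden.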